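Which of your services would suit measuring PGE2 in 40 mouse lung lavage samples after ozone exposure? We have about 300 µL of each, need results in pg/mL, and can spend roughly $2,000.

I'm an AI assistant and don't offer lab services, but I'd choose a competitive PGE2 ELISA, run yourself or by a core facility. Forty samples in duplicate need two plates, roughly $700 to $1,200 in kits, though you should confirm prices and labour.

Choose a kit sensitive to about 15 pg/mL. At 50 µL per well, you'll have enough for a repeat. Test pooled lavage first for dilution and spike recovery, since ozone increases protein leakage. Store cell-free aliquots at -80°C.

LC-MS/MS at a lipidomics core is better if you want other eicosanoids too, but often costs $50 to $150 per sample. Ask about academic rates and their quantification limit with your volume.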